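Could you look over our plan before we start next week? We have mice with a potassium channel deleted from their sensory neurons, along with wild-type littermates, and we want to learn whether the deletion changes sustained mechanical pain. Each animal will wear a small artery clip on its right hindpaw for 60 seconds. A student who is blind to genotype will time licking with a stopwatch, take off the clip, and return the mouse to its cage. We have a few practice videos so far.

Licking under a clip does not always grow with pain. Strongly responding mice shake the paw, which seems to leave less time to lick it, so a hypersensitive knockout could look protected on your stopwatch. I would change the plan as follows.

First, leave each mouse in the chamber after unclipping and keep filming. Five minutes is a sensible trial length. Confirm in pilot wild types that they settle before then, and fix the duration. Film an undisturbed baseline too, in case knockouts shake or lick spontaneously.

Second, have your student timestamp the beginning and end of all shaking and licking, giving total seconds and bouts per period.

Third, commit now to three endpoints: time spent shaking while clipped, licking while clipped, and licking afterward.

Knockouts that shake more and keep tending the freed paw are responding more strongly, even with less licking while clipped. Call them less sensitive only if responses shrink without replacement and they move normally. The trade-off has little direct evidence behind it, so graph shaking against licking mouse by mouse.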